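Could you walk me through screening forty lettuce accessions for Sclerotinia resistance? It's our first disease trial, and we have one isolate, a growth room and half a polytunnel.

I'd inoculate whole plants with mycelial plugs in the growth room, then retest the extremes in the polytunnel. First, practise on a susceptible variety to confirm that your isolate is aggressive and find the best scoring day.

- Raise six plants per accession in the tunnel for four to five weeks, without fungicides. Randomise them into six blocks, each with a susceptible check and a sterile agar control.
- Grow the isolate on potato dextrose agar at 20°C for two to three days, and cut 5 mm plugs from the advancing edge.
- Place one plug, mycelium down, against each stem base. Mist and cover for 48 hours at 20°C, then keep conditions humid.
- Score daily for two weeks, from 0 (healthy) to 4 (collapsed). Compare area under the disease progress curve, allowing for block.
- Repeat with a fresh sowing, then test the best eight and worst two in the tunnel during cool weather, ideally with a second isolate.

If space is tight, put plugs on detached leaves of matching age in damp boxes and measure lesions at 48 and 72 hours. That is quicker, but predicts field performance less well.

Record bolting and growth habit, since upright plants can escape disease. Keep tunnel plants in pots and autoclave the waste, because sclerotia survive for years in soil.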